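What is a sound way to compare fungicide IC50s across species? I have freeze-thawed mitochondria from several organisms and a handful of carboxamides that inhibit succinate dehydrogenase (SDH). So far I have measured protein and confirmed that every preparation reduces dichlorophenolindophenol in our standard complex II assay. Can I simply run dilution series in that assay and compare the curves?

Your standard assay probably contains decylubiquinone, which competes with carboxamides for their binding site. They will look too weak, and the distortion can vary by species. Use succinate:cytochrome c reductase, which works on the quinone already in the membrane.

First bring all samples to similar uninhibited SDH activity, because IC50 shifts with the activity present. Preincubate in 20 mM phosphate, pH 7.5, with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, then with inhibitor at constant DMSO. Start with 40 µM oxidized cytochrome c and record at 550 nm. Subtract the rate left with 10 mM malonate and fit the dose-response curve.

This signal also needs complex III, which some fungicides inhibit. For every compound and species, therefore, titrate again with 20 mM glycerol-3-phosphate replacing succinate, still without added quinone. That route skips SDH, so a far higher IC50, usually over tenfold, identifies SDH as the target. If the values are close, both complexes may contribute.

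How much added quinone distorts SDH results is uncertain. You can check by adding 80 µM decylubiquinone to vehicle and partly inhibited reactions, where percent inhibition should drop.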